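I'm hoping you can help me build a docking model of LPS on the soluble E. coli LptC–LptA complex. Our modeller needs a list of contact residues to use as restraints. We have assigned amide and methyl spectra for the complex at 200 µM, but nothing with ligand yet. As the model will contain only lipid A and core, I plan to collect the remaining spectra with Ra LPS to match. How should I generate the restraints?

Most people would match the experimental ligand to the modelled one, then add detergent if nothing moved. That could leave you without restraints. Rough LPS such as Ra can offer too little accessible ligand under either condition. Collect your data with smooth LPS, because its water-loving O-antigen improves dispersal, and simplify the molecule afterwards in the computer.

1. Obtain intact smooth LPS cleared of capsular polysaccharide, nucleic acid and protein. Commercial serotypes are unproven in this system, and the advantage over rough LPS is thinly documented, so run a pilot sample.
2. Match the protein and ligand buffers, leaving out detergent. You can use 50 mM phosphate at pH 8 with 150 mM NaCl at 25–45 °C. Deuteration and TROSY will help with a complex.
3. Take reference spectra and introduce 0.1 mg/mL LPS. Calculate each peak's intensity relative to the reference after every addition. While signals hold, work up to about 0.8 mg/mL, extending towards 2 mg/mL for faint shifts. Do not wait for a plateau or extract a Kd.
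4. Stop if a whole domain fades. Other proteins can do this at 0.2–0.5 mg/mL, probably because they tumble with micelles. Those losses cannot serve as contact restraints, and a lower dose may still give no shifts.
5. Combine amide changes as √(ΔδH² + (0.14ΔδN)²) and retain those above twice their standard deviation, which may mean only 0.02 ppm. Record disappearing peaks separately.
6. Give your modeller the residues where amide and methyl changes cluster. Examine both partners together, because their interface may form the site.
7. If feasible, observe carbon-13-labelled LPS with and without unlabelled complex. An extra upfield acyl methyl signal, alongside unaffected O-antigen signals, justifies docking without the O-antigen.

Present the docked poses as candidates, since these restraints establish where LPS binds without fixing its orientation.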